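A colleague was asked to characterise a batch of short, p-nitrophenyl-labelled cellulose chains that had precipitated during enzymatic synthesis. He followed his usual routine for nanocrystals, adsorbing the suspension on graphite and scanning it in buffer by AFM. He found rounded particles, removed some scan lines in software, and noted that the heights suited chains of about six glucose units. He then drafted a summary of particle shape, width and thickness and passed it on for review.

The shapes and widths should be measured again on mica. Graphite holds native nanocrystals well, but this material tends to appear on it as soft, circular features with poor tracking and line artefacts. On mica it appears as rigid sheets. The heights are similar on both supports, so his thickness check could not reveal the problem. Cleaning up scan lines cannot recover an outline, and the round shapes are no reason to blame the synthesis.

The repeat should run as follows.

1. Disperse the material in water at about 4 mg/mL.
2. Spread 60 µL on about 1 cm² of freshly cleaved, untreated mica, and air-dry for 16 hours at room temperature.
3. Rinse with deionised water and remove droplets with a gentle stream of carbon dioxide.
4. Surround the mica with a hydrophobic border, such as nail polish, and let it set.
5. Mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.
6. Image in tapping mode with a probe of about 0.25 N/m and 5 nm radius. Keep the force low, because the tip can displace sheets.
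7. Take several profiles across each isolated sheet, ignoring overlapping piles. If fields are crowded, lower the loading equally for all batches.
8. Confirm that trace and retrace agree and that outlines survive rescanning. Treat phase only as supporting evidence of rigidity, since adhesion also affects it.

The chains stand roughly upright, so he should expect about 0.5 nm per glucose unit, plus a little for the label. Heights near 8–10 nm suggest double sheets or longer chains.

His summary should describe mica-bound, dried and rehydrated particles, because either support may reorganise or select assemblies. The evidence is limited and largely qualitative, the effect of drying is unknown, and dilute, never-dried deposition is untested. For other end groups or chain lengths, he should first compare both supports on one batch.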